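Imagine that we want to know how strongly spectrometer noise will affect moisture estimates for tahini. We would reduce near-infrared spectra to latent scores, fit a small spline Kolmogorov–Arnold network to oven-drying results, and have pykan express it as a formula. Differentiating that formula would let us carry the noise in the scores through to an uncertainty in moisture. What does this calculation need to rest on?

Spectra give scores, training gives network predictions n, and conversion gives formula predictions e. For true moisture y, therefore, e − y = (n − y) + (e − n).

The network's score reflects only the first term. On tahini, the second can be tiny or ruinous across identical runs at one seed, so you could be differentiating a useless formula. Normalising that term gives fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))².

Since each run needs its own verdict, repeat within and across seeds, saving every formula. Select by validation fidelity and accuracy, and differentiate only the selected one.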